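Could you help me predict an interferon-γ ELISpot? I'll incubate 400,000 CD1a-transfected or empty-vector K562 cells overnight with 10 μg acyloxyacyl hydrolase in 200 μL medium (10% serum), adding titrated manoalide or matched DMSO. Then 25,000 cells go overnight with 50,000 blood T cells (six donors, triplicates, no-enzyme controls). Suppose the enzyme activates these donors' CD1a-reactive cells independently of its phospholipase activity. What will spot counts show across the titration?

Let's draw what the premise gives us. Enzyme-treated CD1a cells should produce more spots than empty-vector or no-enzyme wells, and blocking phospholipase activity should leave that excess intact. Now we imagine being misled despite clean controls, and work backwards.

We could get a falling curve if manoalide acted on the cells. It reacts with lysines and can disturb calcium signalling at micromolar concentrations, which matched DMSO would not reveal. But the T cells meet only what we transfer. Taking 25,000 of 400,000 cells carries about 12.5 μL, roughly a sixteenfold dilution in a 200 μL well even without washing, and serum has had all night to bind the drug. Substantial T-cell suppression is therefore unlikely at ordinary doses. The K562 cells get the full exposure and could suffer at the top end, but drug-treated no-enzyme wells and a viability count should show that.

The step our controls really can't see is what manoalide does to the enzyme. We have roughly 1 μM enzyme against roughly 40 μM albumin, with dozens of lysines per albumin molecule. That competition makes it unlikely that we modify the enzyme heavily enough to destroy a noncatalytic function. It could, however, leave catalysis uninhibited too. This would not change our predicted curve, but it would limit what we could infer from it.

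So we expect essentially flat spot counts across the nontoxic titration, with the CD1a-dependent, enzyme-induced increase staying near its DMSO value in each responding donor and the controls staying at their own baselines. A drop confined to the highest doses would suggest cell damage. We should wash the K562 cells and plate equal viable numbers. Before using the flat curve as evidence of phospholipase independence, we should confirm that manoalide inhibits this enzyme in 10% serum, or test a catalytically inactive mutant.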